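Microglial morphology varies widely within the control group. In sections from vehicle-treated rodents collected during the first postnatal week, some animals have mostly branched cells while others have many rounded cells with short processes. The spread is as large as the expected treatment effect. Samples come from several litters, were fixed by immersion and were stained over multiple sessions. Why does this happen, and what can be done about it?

The likeliest cause is a mismatch in age and sampling location. Microglia ramify rapidly during the first week, and rounded cells normally cluster in developing white matter and near the ventricles, so one day or a small shift in section level matters. Time births to within 12 hours, collect at one age and sample using fixed landmarks.

Next comes uneven immersion fixation, since delays let processes retract and poor fixation loses fine branches. Perfuse with PBS and 4% paraformaldehyde, then postfix overnight at 4°C. If you must immerse, immediately place 2 to 3 mm slabs in 20 volumes of fixative for a consistent 24 hours.

Staining variation can also make branched cells look round, because faint processes disappear first. Balance groups across sessions, use one antibody lot and include reference tissue each time.

Finally, litter, sex and the vehicle itself can contribute, particularly with intracranial injections. Split treatments within litters, balance sexes and add uninjected littermates. If your vehicle is empty liposomes, add a saline group too, since microglia engulf them and the proportion of rounded cells may shift in newborns.

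To tell these apart, score one matched region blind and plot each animal by age, litter, fixation time and session. Then restain spare sections from the extremes together. Differences that vanish implicate staining, poor processes toward the tissue center suggest fixation, and rounding near a needle track suggests injury. If the spread persists, add litters and model litter as a random effect.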